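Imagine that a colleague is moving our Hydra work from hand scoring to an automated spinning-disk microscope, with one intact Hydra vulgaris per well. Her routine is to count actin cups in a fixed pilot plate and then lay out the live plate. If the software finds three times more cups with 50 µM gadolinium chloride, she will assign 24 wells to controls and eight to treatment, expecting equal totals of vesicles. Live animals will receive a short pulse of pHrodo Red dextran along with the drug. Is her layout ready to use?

The layout risks leaving the treated group short of vesicles. Her software may count cups perfectly, but in intact Hydra vulgaris this treatment can add many cups without detectably adding pHrodo-labeled vesicles. Whether the extra cups fail to close or produce vesicles that the dye misses is unknown. Automating the cup count does not make it a measure of completed uptake.

She should make her pilot a cargo measurement. Animals should spend 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3, followed by a wash in Hydra medium and anesthesia in 2% urethane. Because urethane is cytotoxic, she should handle a few wells at a time and image them immediately. The software should then count puncta in matched volumes.

Her vesicle target divided by the control puncta per well gives a starting number of wells for each group, to be adjusted if treated animals yield fewer. If controls need 24 wells, she should assign 24 to treatment too, until repeated pilots show a real gain in puncta.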